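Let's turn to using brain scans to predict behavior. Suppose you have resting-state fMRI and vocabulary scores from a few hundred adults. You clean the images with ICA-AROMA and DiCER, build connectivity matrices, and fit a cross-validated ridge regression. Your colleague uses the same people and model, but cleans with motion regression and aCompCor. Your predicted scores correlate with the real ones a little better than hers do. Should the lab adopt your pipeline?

First ask whether you would beat her again tomorrow. Her cleaning gives the same answer every time. Yours starts ICA at random, removes a slightly different set of components, and hands the remainder to DiCER, which widens the differences. You might hope that all this cancels over so many people, but it reaches the final result. Prediction correlations can move by a few hundredths, which may be your entire lead. That figure rests on little evidence, so find your own.

Here is how. Produce about ten versions of the cleaned cohort, each from a different ICA seed that you write down, and check that the decompositions really differ. Give each version newly estimated tissue signals, DiCER regressors and connectivity, and refit the model. Keep the cross-validation folds identical throughout. Reshuffling folds on a single version would never expose variation from the cleaning.

Now show me the mean accuracy, the worst and the best, and do likewise for your motion benchmarks. Is her score between your worst and best? Then who wins depends on the run.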